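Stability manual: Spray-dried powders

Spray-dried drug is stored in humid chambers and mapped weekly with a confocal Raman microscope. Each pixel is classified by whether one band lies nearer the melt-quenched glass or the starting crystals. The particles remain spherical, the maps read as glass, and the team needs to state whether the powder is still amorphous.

1. Sample the powder bed's surface and interior at every pull, because crystallization can start locally.

2. Run X-ray diffraction promptly on each portion, and look for sparse crystals between crossed polarizers. This is essential because the map recognizes only your starting crystal form. Another polymorph can share the glass's band while the particles stay spherical.

3. Compare full spectra with the glass, since differences may lie elsewhere.

4. Record "amorphous" only when the spectra agree throughout and no order is detected, because either check alone can miss crystals.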